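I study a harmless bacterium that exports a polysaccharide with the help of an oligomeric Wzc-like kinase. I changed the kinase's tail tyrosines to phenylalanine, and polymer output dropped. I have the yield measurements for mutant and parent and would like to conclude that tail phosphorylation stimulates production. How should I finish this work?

Test the direction with the tail intact. Its tyrosine hydroxyls may bind neighboring subunits, and phenylalanine can break those contacts just as phosphate does, reversing your interpretation.

Build a Walker A lysine-to-alanine kinase mutant, a phosphatase deletion and the double mutant. Quantify polymer against the parent, and blot for kinase and phosphotyrosine. If inactivation raises output and phosphatase loss lowers it, phosphorylation inhibits production. The reverse supports your conclusion. The double should resemble the inactive kinase, and your tail mutant counts as an unphosphorylated mimic only if it does too.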